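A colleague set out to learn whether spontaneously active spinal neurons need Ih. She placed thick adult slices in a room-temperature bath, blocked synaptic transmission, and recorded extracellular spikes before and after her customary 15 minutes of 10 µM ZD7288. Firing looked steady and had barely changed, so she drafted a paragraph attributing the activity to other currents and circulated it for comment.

The conclusion is premature, because much of Ih was probably still available. Nearly complete block in such slices can require 70–90 minutes, and neurons may fire steadily while it is only partial. She should repeat the experiment with 90 minutes of ZD7288, comparing minutes 85–90 with the rate in synaptic blockers alone.

That duration is only a thinly supported starting point. To establish her own, she should follow Ih under voltage clamp at the same depth, temperature and flow, and measure firing once the current has almost disappeared and stopped declining.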